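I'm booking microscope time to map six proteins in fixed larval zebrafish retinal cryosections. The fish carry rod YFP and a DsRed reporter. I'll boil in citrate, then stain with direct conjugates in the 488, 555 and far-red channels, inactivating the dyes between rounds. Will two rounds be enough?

Your arithmetic treats processed tissue as a blank slate, but detectable material frequently stays put through steps expected to clear it. Pigmented rat eyes, for example, can keep most of a drug through a brief formalin bath, for unknown reasons. If your reporters similarly outlast the boil, four of your six proteins could appear falsely in reporter-bearing cells.

Boiling can quench GFP while sparing rod YFP and DsRed, which can also resist lithium borohydride. Green rods might then be pure YFP. The cause is unknown and labs disagree, so before booking, image unstained sections before and after your exact treatment, at staining exposures, beside treated non-transgenic siblings. Reserve any channel that stays above background in every round. If both do, allow six far-red rounds, or do two on non-transgenic siblings.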